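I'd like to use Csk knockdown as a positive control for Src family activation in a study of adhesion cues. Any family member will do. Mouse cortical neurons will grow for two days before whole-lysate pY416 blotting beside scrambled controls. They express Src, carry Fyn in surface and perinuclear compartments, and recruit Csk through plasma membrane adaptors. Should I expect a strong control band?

Many would object that pY416 cannot tell Src from Fyn, but you don't need it to. What matters is that a local intervention is being judged by a global total, in which everything that behaves differently obscures the change. In inflamed lungs, for instance, successful removal of one kind of dendritic cell can look like failure because another kind fills out the count.

In your neurons, the masking probably comes from perinuclear kinase that simply stays as it was. Your control band may be hardly darker than scrambled, and you might blame a perfectly good antibody.

The activation that follows Csk knockdown is better seen near the plasma membrane, so build your control on that pool. Expose intact cultures to 0.5 mg/mL sulfo-NHS-biotin for half an hour at 4°C and quench with glycine. Extract with 1% Triton plus phosphatase inhibitors, with no SDS, so that streptavidin recovers kinases bound to surface proteins. Probe beads and input on one membrane, and judge the control by whether their pY416 ratio exceeds that of scrambled cultures.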